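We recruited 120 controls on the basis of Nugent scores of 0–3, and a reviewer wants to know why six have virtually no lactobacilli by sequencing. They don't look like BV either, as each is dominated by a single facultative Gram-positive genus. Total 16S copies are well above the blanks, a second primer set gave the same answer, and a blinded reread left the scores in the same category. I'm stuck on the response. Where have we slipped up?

You probably haven't slipped up. These sound like community state type IV-C, a recognised group that includes communities dominated by Streptococcus, Enterococcus, Bifidobacterium or Staphylococcus. The Enterococcus and Staphylococcus subtypes most often score 0–3, so your entry criterion would let them in. Scores are more mixed across IV-C overall, so report each subtype separately. Your checks make reagent contamination, primer bias and a one-off misreading unlikely.

Nugent scoring counts morphotypes, so it cannot confirm Lactobacillus. On paper, a smear with no lactobacillus-like rods scores at least 4. Why these communities score lower is uncertain, so revisit the slides, recording rods and cocci separately:

- If the genus is Bifidobacterium or another rod, it may have passed for lactobacilli.
- If it is a coccus, look for elongated or chained cells resembling short rods, or a few true rods. Cocci earn no points, so one to four rods per field can give a score of 2.
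- If abundant large rods contradict the sequencing, check for mislabelling or overgrowth before freezing. Targeted qPCR on a spare swab or slide scraping should help settle it.

If the slides fit, you could write:

"Six of 120 controls (5%) were dominated by [genera], consistent with CST IV-C [subtypes]. Bacterial loads were well above blanks, a second primer set reproduced the profiles, and blinded rereading confirmed the Nugent category. Because Nugent scoring assesses morphology and was not designed for these organisms, low scores do not guarantee Lactobacillus dominance."

Keep all six in the primary analysis, since they met your entry criterion, and add a sensitivity analysis without them. I'd also describe the controls as "Nugent 0–3" throughout and supply the six profiles with micrographs.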